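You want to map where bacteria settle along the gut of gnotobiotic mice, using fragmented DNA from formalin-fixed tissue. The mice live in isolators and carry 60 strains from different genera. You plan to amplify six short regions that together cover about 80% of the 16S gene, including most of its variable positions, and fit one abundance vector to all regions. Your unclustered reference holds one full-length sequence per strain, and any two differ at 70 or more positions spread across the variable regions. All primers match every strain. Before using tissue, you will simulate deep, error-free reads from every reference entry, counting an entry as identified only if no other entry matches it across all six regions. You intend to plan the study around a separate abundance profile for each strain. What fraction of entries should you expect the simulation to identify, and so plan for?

An entry fails this test only if another is identical to it across all six amplified regions. Any two of my sequences differ at 70 or more positions, so every one of those differences would have to fall in the fifth of the gene that I do not read. That is roughly 300 bases, enough to hold them in principle. But the differences are spread across the variable regions, and my amplicons include most variable positions. Even the closest pair should retain dozens of differences, and with error-free reads one is enough.

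Short 16S fragments often fail to separate close relatives, and a large unclustered database would contain many entries that differ only outside the amplicons. My reference has just 60 entries, all from different genera, so that difficulty does not arise. Two strains might share one short region, but the fit uses all six, and the others would separate them. Because the mice live in isolators with a defined community, this small reference is also the appropriate one for the real samples.

Could an entry drop out altogether? All primers match every strain, every reference is full length, and the simulated reads are deep, so I see no way for that to happen. Real genomes can contain several slightly different 16S copies, but these are absent from the simulation, and such variation is usually far smaller than the distances between my strains.

Fixed tissue will be less forgiving. Fragmentation reduces usable template, formalin introduces base changes, and a scarce strain may go undetected at some sites. Scattered damage is very unlikely to turn one sequence into another dozens of positions away, however. Those problems mainly limit sensitivity and precision, which this simulation does not measure.

I expect the simulation to identify 100% of entries, all 60, and I am nearly certain of it. I would go ahead with the design as it stands and plan a separate abundance profile for each strain.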